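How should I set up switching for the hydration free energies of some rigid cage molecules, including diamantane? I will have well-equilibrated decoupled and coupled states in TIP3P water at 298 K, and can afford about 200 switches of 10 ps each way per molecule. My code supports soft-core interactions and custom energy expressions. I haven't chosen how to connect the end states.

Missed conformers often spoil hydration calculations, but rigid cages leave you none to miss. Your difficulty is that the surroundings must go from filled to empty on a tight timetable. Transitions like that tend to be postponed until the driving force is excessive, and the excess is lost as heat. A path that responds to the delay can lose less.

With plain linear mixing, water would remain within the growing cage until late. Insertion work would run high, and you would lose the overlap between directions on which precision depends.

Enveloping distribution sampling provides a responsive path. Keep soft-core Lennard-Jones and electrostatics, call the decoupled state A, and use

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E(λ)))],

where β = 1/kT. Make s negative, although you will usually see it positive. That draws ΔU = U_B − U_A toward E, so trapped water provokes stronger coupling and leaves earlier.

Measure the mean μ and standard deviation σ of ΔU at both ends, with the energy definitions used in the switches, and check that singular overlaps don't dominate. Then set E(λ) = (1−λ)μ_A + λμ_B and s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B).

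Start at α = −10 and tune it in pilots to reduce (⟨W_forward⟩ + ⟨W_backward⟩)/2. Near zero you recover linear coupling, while very negative values narrow the intermediate distributions too much. Finally, drive λ linearly both ways, counting the changing offset in the work, apply the Bennett acceptance ratio, and add E(1) to the A-to-B value.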